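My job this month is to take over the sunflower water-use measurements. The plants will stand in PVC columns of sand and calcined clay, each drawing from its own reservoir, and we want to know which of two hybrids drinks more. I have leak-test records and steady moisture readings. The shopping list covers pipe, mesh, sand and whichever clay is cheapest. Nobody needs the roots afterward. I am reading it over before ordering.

The shopping list has no polyethylene tubing, probably because nobody wants to extract roots. Yet soybean can grow small and shallow-rooted in bare pipes, and similarly stunted sunflowers would give misleading water use. I'll put an open-bottomed liner in every column before filling. Whether sunflower responds this way is uncertain, but shoot weights and root depths from replicated lined and unlined columns would tell me.

Buying on price also worries me. Some clay wicks nicely yet causes necrosis and early death, so I'll raise sunflowers to maturity in a sample mix before ordering in bulk.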